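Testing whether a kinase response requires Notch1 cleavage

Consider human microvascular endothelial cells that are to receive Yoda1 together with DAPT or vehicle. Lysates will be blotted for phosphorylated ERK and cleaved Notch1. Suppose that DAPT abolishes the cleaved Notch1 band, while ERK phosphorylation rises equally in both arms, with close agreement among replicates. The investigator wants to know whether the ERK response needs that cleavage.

Most investigators would first verify that the inhibitor worked and then compare the response between the two arms. Here that is sufficient. Quantify phosphorylated ERK relative to total ERK within the blot's linear range, and express each condition against the shared vehicle control. Use that same reference for cleaved Notch1, since DAPT lowers its basal level and a baseline near background gives unreliable fold changes.

More work is needed when DAPT removes a modest part of a response. Given with 0.5 µM Yoda1 to static cardiac microvascular cultures, DAPT reduces the calcium signal as well as blocking cleavage. A partial loss could then stem from either action, and interpreting it calls for calcium measurements and a blocker that spares calcium.

In the present case, there is no loss to assign. Whatever happened to calcium, ERK responded in full while Notch1 cleavage was blocked, and weaker stimulation offers no reason to doubt that. Conclude that the ERK response does not require this cleavage of Notch1 under the conditions tested.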